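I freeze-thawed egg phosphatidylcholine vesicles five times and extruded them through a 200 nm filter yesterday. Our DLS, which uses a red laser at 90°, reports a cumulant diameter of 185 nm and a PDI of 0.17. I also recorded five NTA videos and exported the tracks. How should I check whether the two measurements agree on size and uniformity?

Estimate the NTA distribution by iterative maximum likelihood and keep it number-weighted. Using number fractions pᵢ and diameters dᵢ, compare m = Σpᵢdᵢ with 185 nm and RV = Σpᵢ(dᵢ − m)²/m² with 0.17. As a rough guide, expect 150–185 nm and 0.12–0.22. Judge uniformity from RV and PDI together.

Skip the thin-shell conversion to intensity weighting. It does little for the means and typically leaves RV about 40% under the PDI, probably by suppressing both tails. Your polydisperse vesicles could then appear borderline monodisperse.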